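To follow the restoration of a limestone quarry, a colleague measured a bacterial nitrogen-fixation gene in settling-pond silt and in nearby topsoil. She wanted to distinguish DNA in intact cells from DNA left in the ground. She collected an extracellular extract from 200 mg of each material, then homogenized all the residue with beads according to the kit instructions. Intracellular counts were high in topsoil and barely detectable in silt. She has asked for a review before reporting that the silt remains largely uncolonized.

An intracellular gene count reflects both the cells present and the share of their DNA that survives extraction, and solids in the bead tube can shrink that share drastically. Particles may adsorb DNA or shield cells. Even a recommended load of silt could thus lose more than its attached bacteria contribute, while topsoil may benefit from being left in. Identical handling does not make her counts comparable.

I would repeat the silt extraction with the cells separated first. Combine 200 mg with 50 mg of acid-washed polyvinylpolypyrrolidone and 800 µL of 0.12 M sodium phosphate at pH 8. Give it two gentle 5-minute mixes with a chill between, spin at 500×g for 10 minutes at 4 °C, and retain the supernatant. Repeat with two 400 µL washes. Centrifuge the pooled supernatants at 10,000×g for 30 minutes at 4 °C. Recover extracellular DNA from the liquid without lysis, and beat just the pellet in lysis buffer.

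Start the topsoil as one would compost or sludge. Wash for 5 minutes in phosphate-buffered saline with 5 mM EDTA, then for 5 minutes with 0.125% trypsin, followed by its inhibitor. Use the same spins and reunite solids and cells for lysis.

Support for these defaults is limited and laboratories disagree, so verify each. Spike replicates with about 10^7 copies each of distinguishable gram-negative cells, gram-positive cells and free DNA, and allow 15 minutes. Keeping buffers fixed, extract pellet only, solids only, and both. Count unique single-copy targets by digital PCR in both DNA fractions, with dilutions to expose inhibition. Calculate percent recovery as 100 × copies per µL of eluate × elution volume ÷ copies added.

If the pellet alone beats the combination, leave that material's solids out or process them separately. Adjust elution volumes and dilutions accordingly. Finally, compare native 16S yields and profiles, because added cells probably wash off more easily. Only then should she judge colonization.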